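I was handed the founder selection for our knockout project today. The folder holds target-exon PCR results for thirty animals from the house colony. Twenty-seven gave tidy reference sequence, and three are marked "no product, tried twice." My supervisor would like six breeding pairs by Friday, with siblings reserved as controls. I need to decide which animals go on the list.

Those three blanks could be genotypes. Colonies can already carry deletions that mimic knockouts, as happens with period in white-eyed crickets. If ours does, some of my tidy reads probably come from carriers, whose one intact chromosome supplies the whole trace.

I will rerun the blanks beside an unlinked control, since failure at the target alone suggests a deletion. Then I will measure every candidate's target against a single-copy autosomal gene by validated digital PCR. A ratio near 0.5 excludes an animal. Only those near 1 become founders or controls.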